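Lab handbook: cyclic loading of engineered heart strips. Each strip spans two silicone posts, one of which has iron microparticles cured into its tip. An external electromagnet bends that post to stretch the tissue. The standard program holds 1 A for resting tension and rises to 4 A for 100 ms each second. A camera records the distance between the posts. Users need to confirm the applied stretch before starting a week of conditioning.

A hasty review would wrongly reject the 1 A baseline. Holding fields spoil pacing by loose particles, which apparently must come away from the heart wall to strike it again. These particles are fixed in silicone and simply transmit a load.

1. Keep the standard program, because its baseline supplies the intended resting tension.
2. Measure strip length at baseline and peak, between spontaneous contractions, so that twitches do not bias it.
3. Calculate strain as (peak length − baseline length) / baseline length, and begin conditioning if it meets your target.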